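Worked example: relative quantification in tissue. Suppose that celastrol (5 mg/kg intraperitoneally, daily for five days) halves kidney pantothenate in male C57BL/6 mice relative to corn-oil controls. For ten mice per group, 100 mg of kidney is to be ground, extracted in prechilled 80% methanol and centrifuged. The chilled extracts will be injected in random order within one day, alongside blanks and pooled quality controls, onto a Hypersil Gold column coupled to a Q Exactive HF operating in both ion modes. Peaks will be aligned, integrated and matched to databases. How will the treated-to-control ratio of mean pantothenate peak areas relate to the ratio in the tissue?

Peak area reflects tissue concentration multiplied by extraction recovery and instrument response, so the ratio is preserved if those factors match between groups. Equal tissue masses and identical cold extraction should give similar recovery of this soluble, reasonably stable metabolite, while random injection order spreads drift across both groups.

Ion suppression need not cancel, because celastrol could change the compounds that coelute with pantothenate. However, pantothenate is normally retained beyond the salt front under acidic reversed-phase conditions and elutes well before most lipids. Erasing a halving would require twice the response per molecule in treated extracts. A more plausible difference between these similar kidney matrices, roughly 10–20%, would give a ratio of 0.4–0.6.

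Breakdown of coenzyme A after collection could also add pantothenate to both groups and compress the ratio. Moving it from 0.5 to 0.6 would require an addition equal to a quarter of the control pool, which is unlikely with prompt collection and cold methanol quenching.

The ratio of mean peak areas should therefore be about 0.5, tracking the tissue ratio. It should be calculated from the same correctly assigned ion within one polarity, and it does not require absolute calibration.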